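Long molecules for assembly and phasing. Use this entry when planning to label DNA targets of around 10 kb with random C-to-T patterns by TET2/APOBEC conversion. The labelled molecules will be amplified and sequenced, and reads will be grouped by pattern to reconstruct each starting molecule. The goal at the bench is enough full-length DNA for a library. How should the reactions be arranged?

The patterns arise because PCR with 1:1 dCTP and 5-methyl-dCTP methylates about 40–60% of cytosines at random, and only those escape later deamination.

1. Make these copies and reserve an unconverted aliquot, whose sequence will restore the original bases.
2. Protect with TET2 and deaminate completely with APOBEC to fix the pattern.
3. **Include 5-methyl-dCTP again when amplifying.** Long converted DNA amplifies efficiently with it, but poorly or not at all with standard dNTPs. Why is unknown. Try 1:1 first, as the best ratio here is undetermined.
4. Use nested primers at sites largely resistant to conversion on one strand, so that they still bind. The long-range polymerase must read uracil and accept the additive.
5. Run part of one converted sample without the additive, matching total cytosine nucleotide, magnesium and cycling. This check matters because the benefit rests on a passing observation at one human region.
6. Compare full-length gel bands. If both are absent, investigate template integrity, primers and polymerase. Keep the additive when it yields more, and omit it when standard dNTPs do at least as well.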